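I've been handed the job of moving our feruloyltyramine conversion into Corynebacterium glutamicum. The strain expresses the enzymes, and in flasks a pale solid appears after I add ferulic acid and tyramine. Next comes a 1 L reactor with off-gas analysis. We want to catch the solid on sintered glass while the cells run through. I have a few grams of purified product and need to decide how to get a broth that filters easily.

The usual move would be to seed with my purified product, limiting supersaturation to grow bigger crystals. But in E. coli broth, pure or crude seed can remove the concentration spike and still clog the filter, without raising titer or preventing the respiration dip. Perhaps growth gets spread over many small particles. The evidence is thin and my host differs, so I must check filtration myself.

I'll start unseeded in defined salts at pH 7 and 25 °C. My provisional feed is about 5 mM/h ferulic acid with 10% excess tyramine, which suits E. coli at OD600 50–75. I'll let dissolved product overshoot, perhaps to ten times its solubility, and precipitate by itself. CO2 output may halve for a few hours. If it stays low while substrate accumulates, I'll slow the feed early on, or harvest if it is late.

I'll vacuum-filter on harvest day through 16–40 µm glass, since storage impairs filtration, then wash with 2% HCl and dry. Only if that fails will I try seeds, comparing filtration time and recovery against an unseeded control.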